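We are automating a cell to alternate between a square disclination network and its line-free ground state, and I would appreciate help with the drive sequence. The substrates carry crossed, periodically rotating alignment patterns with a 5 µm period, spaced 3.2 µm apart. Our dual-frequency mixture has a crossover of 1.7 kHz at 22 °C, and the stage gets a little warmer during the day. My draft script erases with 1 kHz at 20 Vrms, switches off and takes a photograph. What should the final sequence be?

A cell can stand almost fully upright under voltage and still retain enough of its network for the grid to partly return afterward. An energy barrier separates the two textures, and even 20 Vrms at 1 kHz does not dependably overcome it. Driving near crossover produces strong director fluctuations that disrupt the lines, so build your erase step around that.

1. Locate the crossover at the actual stage temperature, using dielectric data or the frequency at which the aligning effect reverses. It will rise as the stage warms.
2. Program a descending sweep through it at constant amplitude. This is the essential change. Use 8 Vrms from 5 kHz to 1 kHz, and make sure those limits enclose the day's drift. A single fixed frequency could miss the crossover.
3. Give the sweep tens of seconds at first, and watch the lines fluctuate and break. Lengthen it or increase the voltage if any persist. Use no more voltage or frequency than necessary, since heating goes roughly as frequency times voltage squared and moves the crossover.
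4. Dwell anywhere from 100 Hz to 1 kHz until the cell is mostly vertical and line-free, then switch off.
5. Photograph after relaxation, both with and without polarizers, because crossed polarizers can mask lines in fine patterns. Count periodic grid patches as failures, but allow a few boundaries between shifted domains.
6. Rewrite the square grid by applying low frequency and then immediately jumping well above crossover, at roughly 14 to 20 Vrms. High frequency applied directly to the line-free texture gives a diagonal network instead.

The procedure rests on limited, qualitative observations. The cause of the fluctuations and the ideal sweep rate remain unknown, and a very long low-frequency hold might also work. Supervise repeated cycles at your coolest and warmest stage temperatures before leaving the script unattended.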